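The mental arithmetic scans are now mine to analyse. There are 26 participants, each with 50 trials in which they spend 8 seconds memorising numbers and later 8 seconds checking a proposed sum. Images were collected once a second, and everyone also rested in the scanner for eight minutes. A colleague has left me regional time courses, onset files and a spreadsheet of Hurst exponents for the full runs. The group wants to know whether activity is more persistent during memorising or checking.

Eight points cannot support an exponent, so I will have to string trials together. My first impulse is to compare the results with the spreadsheet, but that would mislead me. Short task pieces joined end to end usually score higher than the run they came from, possibly by a few tenths, and land near rest that has been chopped up too. I could end up calling both phases restful because of my own processing.

So I need three series built alike for each region. Two will contain the eight volumes from each memorising or checking onset, kept in trial order. The third will contain fifty shuffled eight-volume pieces of rest. That makes 400 points apiece.

Then I can run detrended fluctuation analysis. I remove the mean, sum cumulatively, subtract a quadratic within each window of size s, and call the root-mean-square remainder F(s). After averaging F(s) over sessions for each region and condition, I take H from the log–log slope, using only small scales where all three curves are straight.

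I will compare the phases with one another and with chopped rest in every region. A whole-brain mean might barely move even if individual regions differ a lot.

To check my code, I will shuffle single volumes and look for about 0.5. Shuffling entire pieces would not test that, because their internal smoothness survives. I will also see whether the spectral exponent is near 2H − 1, allowing for nonstationarity.

I shouldn't assume the rise appears everywhere. Its mechanism is unsettled, and heavily engaged regions or our timing could behave differently. I will measure it, refit the full runs on my small scales, and try cutting rest with the onset files. Those last two controls seem reasonable, though neither is proven.

My write-up will describe relative short-scale structure, with possible spillover from adjacent events. Eight-second phases cannot show long-range memory.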